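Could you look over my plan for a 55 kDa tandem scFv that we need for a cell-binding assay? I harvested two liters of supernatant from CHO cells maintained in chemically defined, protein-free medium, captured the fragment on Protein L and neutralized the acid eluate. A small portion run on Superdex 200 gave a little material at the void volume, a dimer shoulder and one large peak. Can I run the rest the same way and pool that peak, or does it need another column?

A trace like yours arises because Protein L captures the fragment through a kappa variable domain whether it is aggregated, dimeric or monomeric, and size exclusion then sorts those forms. What else hides under the peaks depends on the starting material.

When that material contains bovine plasma or serum, the eluate can carry bovine IgG, albumin–product complexes and a kappa-chain species of about 50 kDa that follows the monomer, even though binding charts say Protein L ignores bovine immunoglobulins. In that case, you would assay for IgG, remove it on Protein G while keeping the Fc-free product in the flow-through, and screen fractions for the other two.

Your cells grew in chemically defined, protein-free medium, so those bovine proteins have no source. Protein G would only cost you time and product. Go ahead with your two columns.

1. Exchange the remaining eluate into phosphate-buffered saline at pH 7.2. Concentrate it to a volume suited to your column and spin out any precipitate.
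2. Run it on Superdex 200 in the same buffer, collecting narrow fractions across the shoulder and main peak.
3. Examine about 500 ng of each fraction on silver-stained gels, with and without reduction. Intact product should stay near 55 kDa. This is the routine check for clipped product and host-cell proteins, which peak shape cannot exclude.
4. Confirm the product's identity by blot or ELISA.
5. Pool the clean monomer fractions, leaving out the dimer shoulder because dimers can inflate apparent binding through avidity.
6. Measure concentration and recovery, then run your binding assay with its usual antigen-negative cells.

If the gels look as expected, the pool is ready to use without another column.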